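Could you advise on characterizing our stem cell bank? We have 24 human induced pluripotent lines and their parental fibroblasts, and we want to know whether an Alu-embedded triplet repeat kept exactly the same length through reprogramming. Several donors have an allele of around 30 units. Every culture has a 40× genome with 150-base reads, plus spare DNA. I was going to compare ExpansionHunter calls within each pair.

Sequence deep long-read amplicons from every line and its fibroblasts, priming in unique flanks, and keep the genomes for SNP haplotypes. Although 30 triplets fit within a short read, few reads cross them with usable anchors in an Alu. Calls can disagree with amplicons in most carriers of such alleles, and even clean-looking ones may be wrong. Aim for about 3,000 nanopore reads through the repeat per culture. Depth won't remove basecalling bias, so use one model throughout, and check a subset by capillary fragment analysis before certifying exact lengths.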